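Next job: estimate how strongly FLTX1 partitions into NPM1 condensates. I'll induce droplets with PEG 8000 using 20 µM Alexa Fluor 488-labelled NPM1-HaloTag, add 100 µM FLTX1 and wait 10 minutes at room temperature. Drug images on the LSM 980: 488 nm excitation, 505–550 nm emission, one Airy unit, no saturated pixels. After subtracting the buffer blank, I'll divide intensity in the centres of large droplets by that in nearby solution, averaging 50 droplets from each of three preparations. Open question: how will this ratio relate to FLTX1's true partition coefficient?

FLTX1's fluorophore is NBD, which is excited at 488 nm and emits in the green, just like the Alexa Fluor 488 on the protein. My drug channel will collect both, and a buffer blank removes none of the protein's signal.

Could the fivefold excess of drug make that negligible? Alexa Fluor 488 is roughly ten or more times brighter per molecule, and NBD is especially dim in water. NPM1 will also be concentrated in the droplets, probably by tens of times or more. Unless only a tiny fraction is labelled, it will supply much or most of the droplet signal. I would see bright droplets and a high ratio with no FLTX1 at all.

The measured ratio will be an average of the protein's and the drug's intensity ratios, weighted by their shares of the signal outside the droplets. It will probably overstate drug partitioning, and averaging 150 droplets won't remove that bias. I can't recover the partition coefficient from these images.

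I'll switch to unlabelled NPM1 and find droplets by transmitted light, or use a far-red HaloTag ligand, with drug-free droplets as the green background. Even then, the ratio is only an apparent enrichment, because NBD brightens in less polar surroundings. For a true coefficient, I'll spin down the dense phase, measure its volume and quantify FLTX1 from both phases after extraction into the same solvent.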